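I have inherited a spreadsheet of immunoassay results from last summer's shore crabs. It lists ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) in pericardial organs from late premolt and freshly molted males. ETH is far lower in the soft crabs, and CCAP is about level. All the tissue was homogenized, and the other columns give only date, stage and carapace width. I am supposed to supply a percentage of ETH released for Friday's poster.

Nothing here tells me which parts of each organ reached the tube. ETH sits mainly on the anterior and posterior bars beside the branchiocardiac veins, and molting organs are fragile and nearly transparent. Leaving those bars behind can imitate roughly 95% depletion. Level CCAP cannot reassure me, because it also fills the ventral trunks. I would need a control located where ETH is.

Completeness can no longer be checked, so I will give no percentage. The poster will show recovered amounts, specified per organ or pair, and say that stage-dependent tissue loss could explain the gap.

Next season I will map both peptides by double immunolabeling and score the bars before extraction, rejecting organs solely on anatomy and counting rejections by stage. Comparing trimmed and whole intermolt organs will size the artifact. Then I can compare intact organs immediately either side of ecdysis and stain spares for emptied terminals. For release itself, I want closely staged hemolymph, with the signal checked against synthetic ETH by HPLC.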